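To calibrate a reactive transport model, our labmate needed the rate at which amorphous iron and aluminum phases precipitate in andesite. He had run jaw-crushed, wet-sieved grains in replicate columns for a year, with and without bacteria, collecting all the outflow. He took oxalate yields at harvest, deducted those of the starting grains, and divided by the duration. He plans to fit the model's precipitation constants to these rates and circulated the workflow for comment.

The starting grains came straight from a crusher. Their fresh faces, microfractures and clinging fines probably dissolve in oxalate, and a year of leaching wears that contribution down. This mechanism is inferred, but fresh grains can certainly give higher yields than weathered ones despite wet sieving. His numerator is therefore precipitation minus an unknown loss of background. The fitted constants would be too low, and a negative rate could force the model to dissolve a secondary phase that was never there.

He should drop these rates as calibration targets and report both oxalate-extractable pools, calling the difference a net change in extractability. Cumulative outflow less inputs gives the model a minimum for element release. The harvest pool gives a ceiling on oxalate-recoverable secondary material. The bacterial effect comes from subtracting the mean of the equally leached, uninoculated columns, and it is only relative.

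Unless surface imaging and extract element ratios distinguish precipitates from primary minerals and glass, he should state that the precipitation constants remain unresolved.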